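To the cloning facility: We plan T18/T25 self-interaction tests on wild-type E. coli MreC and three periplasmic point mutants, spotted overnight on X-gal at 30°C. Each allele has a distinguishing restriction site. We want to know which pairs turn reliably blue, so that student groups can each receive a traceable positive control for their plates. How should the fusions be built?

Testing mutants in a tolerant setup can make weak ones look sound. Impaired plasmid partition proteins, for instance, work almost normally when encoded beside their DNA site, for reasons unknown. Full-length MreC mutants can similarly stay blue despite poorer self-binding, possibly because the reporter saturates, so anyone hunting defects should use the anchorless domain in the cytoplasm.

Some of your mutants may well be flattered in this way. But that only misleads when colour is taken as a measure of binding, and colour itself is all you need. We'll make ordinary full-length fusions with N-terminal tags. Spot them beside empty vectors and hand out the pairs that are reliably blue.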